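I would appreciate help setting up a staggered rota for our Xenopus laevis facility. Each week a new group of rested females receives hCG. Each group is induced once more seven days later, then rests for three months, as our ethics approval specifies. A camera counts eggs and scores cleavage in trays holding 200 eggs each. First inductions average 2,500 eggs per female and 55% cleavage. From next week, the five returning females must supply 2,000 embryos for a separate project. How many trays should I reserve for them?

Reserve 28 trays for the returning group. Using 55% would suggest 19, but staggering the groups does not change the fact that these females ovulated seven days earlier. Your camera should count about as many eggs as before, while the fraction cleaving may be only about two-thirds as high.

1. Expect around 12,500 eggs from the five females, which is ample.
2. Plan on cleavage of 0.65 × 0.55, or about 36%.
3. Divide 2,000 by that proportion to get roughly 5,600 eggs, which fills 28 trays.
4. Give each female her own trays, since one clutch can fail completely. Image early and fertilise more from the better clutches if needed.

The fertilisation penalty is less securely known than the sustained yield, and your rota is well suited to checking it. Use the same sperm for each day's new and returning groups, so that a poor day shows up in both. After several cycles, divide mean second-induction cleavage by mean first-induction cleavage and use that in place of 0.65.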